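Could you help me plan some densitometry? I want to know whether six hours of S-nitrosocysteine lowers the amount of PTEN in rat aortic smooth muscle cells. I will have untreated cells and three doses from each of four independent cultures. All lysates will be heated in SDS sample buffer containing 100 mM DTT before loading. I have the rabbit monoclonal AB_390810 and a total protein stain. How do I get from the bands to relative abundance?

A Western band reflects how much protein was loaded, how well it transferred and how well the antibody recognizes the form that reaches the membrane. Its intensity tracks abundance when the protein is in a comparably detectable form in every lane.

That condition fails on non-reducing blots of these cells after S-nitrosocysteine. Your antibody detects oxidized PTEN poorly, so the reduced band fades even though the protein is still there. Your samples, however, will all be heated with DTT before loading. DTT restores the band, so reversible oxidation will not hide PTEN from you, whatever the cause of its poor detection. Ordinary densitometry is appropriate.

1. Harvest treated and untreated dishes together. Measure protein concentration before adding the reducing sample buffer, since DTT interferes with some protein assays.
2. Heat all samples identically in your buffer, using fresh DTT.
3. Run a dilution series of untreated lysate to find a load at which both PTEN and the total protein stain respond linearly.
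4. Load equal amounts, keeping each culture's control and three doses on the same gel.
5. After transfer, image the total protein stain. Then probe for PTEN and take an unsaturated exposure.
6. Subtract local background and divide each PTEN band by the total protein signal in its lane.
7. Calculate relative abundance as (PTEN/total protein in the treated sample) divided by (PTEN/total protein in that culture's untreated sample).
8. Plot all four cultures at each dose and give the mean change with a confidence interval. Treat the culture as the unit of replication, and keep each dose paired with its own control.

You do not need parallel aliquots without reductant, because you are asking how much PTEN is present and not how much is oxidized. Go ahead with the reducing blot, and report the normalized band intensity as relative PTEN abundance.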